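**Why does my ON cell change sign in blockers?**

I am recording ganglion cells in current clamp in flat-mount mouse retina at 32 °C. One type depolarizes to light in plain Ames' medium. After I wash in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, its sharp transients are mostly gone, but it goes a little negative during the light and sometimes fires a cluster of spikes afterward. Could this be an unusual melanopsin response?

Suspect surviving OFF input first. OFF bipolar cells receive cone signals through kainate receptors containing GluK1, and 40 μM DNQX may not block these fully. Your cell would then receive some excitation in the dark, lose it in the light, and regain it at offset. The sign changes because L-AP4 removes the ON drive that normally hides this.

The deciding test is to add 1 μM ACET, a selective GluK1 antagonist.

1. In control medium, record a dark baseline and steps of about 15 seconds spanning roughly 11 to 13.5 log photons/cm²/s. Allow recovery between steps.
2. Add 100 μM L-AP4 and repeat, watching for the reversal.
3. Add 30 μM D-AP5 and 40 μM DNQX and repeat. Losing the transients does not prove the pathway is silent.
4. Add 1 μM ACET, keeping the other drugs present, and repeat again.
5. For every step, follow the lower envelope of the voltage so that spikes do not distort it. Calculate its mean over the last five seconds of light minus its baseline mean.
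6. Examine the period after offset separately for bursts.
7. Hold other cells in the three drugs for the same total time. If their response fades just as much, slow wash-in could explain the apparent ACET effect.

OFF leakage is hyperpolarizing, depends little on intensity and largely disappears in ACET. Melanopsin gives a depolarization that needs around 12 log photons/cm²/s, builds slowly, grows with brightness, decays over many seconds and persists in ACET. If you find that, melanopsin staining and tracer coupling help distinguish intrinsic from relayed signals.

This may not hold in every preparation. Results across labs are mixed, direct evidence covers one cell type, and the receptors' location is inferred. Run the comparison yourself with voltage recordings, because the leak may not register in population spiking.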